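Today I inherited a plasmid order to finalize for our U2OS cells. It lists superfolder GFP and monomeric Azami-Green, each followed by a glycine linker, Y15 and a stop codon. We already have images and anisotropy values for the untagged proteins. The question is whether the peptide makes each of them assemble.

Both designs end on Y15, which risks weak assembly and a misleading negative. I'll add versions with Y15 at the N-terminus and versions with an HA epitope after it. The originals stay as comparators at similar expression, because this placement effect is barely tested across cargoes.

I also shouldn't score by spots alone. Superfolder GFP dimerizes weakly, which probably links fibrils into puncta, while the Azami-Green monomer may cluster and still look smooth. For each protein, I'll look for anisotropy dropping below its untagged baseline.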